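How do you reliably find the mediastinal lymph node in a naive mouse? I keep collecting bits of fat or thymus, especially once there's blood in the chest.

Go by landmarks, and look before you disturb the lungs. The easiest node lies on the mouse's right, beside the lower trachea, just beneath the right cranial vena cava. In a naive animal it is only about a millimetre across, so use a dissecting microscope.

1. Use an anaesthetic overdose, since cervical dislocation causes bleeding into the chest. Cut the abdominal aorta and vena cava and let them drain first.

2. Remove the front of the ribcage, staying clear of the vessels under the collarbones. If blood appears, rinse with PBS and wick it away.

3. Keeping the thymus intact, gently roll the heart and right lung towards the mouse's left. Look deep to the thymus, just above the right main bronchus.

4. Find the firm, greyish, translucent bead, and lift it from underneath with fine curved forceps. Fat is whiter, shiny and soft.

5. Drop it into PBS. A clean node sinks and fat floats. Thymus sinks too, but shows up on flow as CD4+CD8+ cells.

To learn the spot, practise on a spare allergen-challenged mouse, whose node will be much larger. If you still can't see it in a naive one, digest the small fat pad from that position whole. For DC work, expect to pool three to five mice.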